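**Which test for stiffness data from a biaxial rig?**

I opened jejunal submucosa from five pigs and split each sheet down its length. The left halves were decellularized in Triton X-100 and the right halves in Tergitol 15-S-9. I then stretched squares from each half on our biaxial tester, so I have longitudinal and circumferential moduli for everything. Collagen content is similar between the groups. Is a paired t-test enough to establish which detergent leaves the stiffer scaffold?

**Best answer:** No test can rank the detergents from that layout. This tissue has smooth and wrinkled regions lying side by side, so your halves may be different materials despite matching collagen. A detergent can stiffen one region severalfold and barely affect the other.

Repeat by cutting along the visible boundary and randomizing pieces of each region to both detergents. Calculate Triton minus Tergitol for each pig, region and loading direction, then report means with confidence intervals across pigs. Evidence is limited, so also compare your two regions under the same detergent.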